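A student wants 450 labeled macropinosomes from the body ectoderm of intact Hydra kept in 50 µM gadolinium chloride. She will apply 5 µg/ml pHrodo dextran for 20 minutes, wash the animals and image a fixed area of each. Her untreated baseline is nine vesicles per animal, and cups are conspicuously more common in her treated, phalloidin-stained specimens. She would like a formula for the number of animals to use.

Use the control yield, giving 450/9 = 50 animals. Suppose cups start at rate r per imaged area, last for time t, and close with probability p. A steady-state snapshot contains C = rt cups, while a pulse of length T produces about V = rpT vesicles. Hence V = CpT/t, and more cups imply proportionally more vesicles only if p/t stays constant. With this treatment, cups rise markedly but filled vesicles show no detectable gain. The evidence is limited and the cause unresolved, so lower the number only if a parallel dextran pilot shows a gain.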